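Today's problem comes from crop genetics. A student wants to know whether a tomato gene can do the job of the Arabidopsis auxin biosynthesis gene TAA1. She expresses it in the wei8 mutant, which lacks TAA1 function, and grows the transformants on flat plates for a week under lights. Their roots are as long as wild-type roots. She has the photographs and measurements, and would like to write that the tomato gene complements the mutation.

Ask yourselves what she would see if the tomato gene did nothing. She would see much the same thing, because wei8 roots reach nearly normal length under those conditions. To demonstrate rescue, she needs a defect to rescue.

She gets one by standing the plates on edge and changing the lighting. Wild type, untransformed wei8 and the transformants go side by side on every plate. After stratification and a brief light treatment for germination, they spend three days in darkness and four in continuous light, vertical throughout. Now wei8 roots wander and their meristems break down, damage you might have expected only from the wei8 tar2 double mutant. We do not know why these conditions have that effect.

She should score depth reached divided by root length, and inspect propidium iodide-stained tips. Complementation should move both direction and meristem structure toward wild type.

Support for the orientation effect is mostly images from a single laboratory, so she must first see how strongly, and how often, her own untransformed mutants respond.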